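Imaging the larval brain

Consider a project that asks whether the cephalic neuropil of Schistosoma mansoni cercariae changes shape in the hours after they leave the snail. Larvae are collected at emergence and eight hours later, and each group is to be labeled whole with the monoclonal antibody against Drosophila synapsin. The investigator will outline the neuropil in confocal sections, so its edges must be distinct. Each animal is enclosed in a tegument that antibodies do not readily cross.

The most important choice is to permeabilize without protease. Proteinase K is an obvious way through the tegument and benefits certain stains, but it weakens synapsin labeling, probably because the epitope is digested. The resulting dim neuropil resembles a penetration failure and invites still more digestion.

A tubulin control can reinforce the error. As little as five minutes in 2 µg/mL Proteinase K often abolishes its neural labeling, yet the cilia of the protonephridia remain bright. Quality must therefore be judged in the structure being studied.

Process both groups as follows. PBSTx denotes PBS containing 0.3% Triton X-100.

1. Combine equal volumes of larval suspension and 8% formaldehyde in artificial pond water with vigorous mixing. Allow 2 hours at this final concentration of 4%.
2. Rinse with PBSTx, collecting the cercariae by gravity or a few seconds of centrifugation.
3. Incubate for 20 minutes in 1% SDS in PBS. Room temperature is reasonable, as chilling precipitates the detergent.
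4. Rinse again, and block for roughly 2 hours in PBSTx supplemented with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Apply primary antibody overnight at 4 °C, and wash for longer than 2 hours.
6. Apply fluorescent secondary antibody (1:400–1:500) overnight at 4 °C. Wash, stain with DAPI and mount.

A good specimen displays a neuropil enclosed by nuclei, the cords and commissures of the head, and a pair of cords in the tail. Faint labeling is reported to benefit from tyramide amplification. Substitute a peroxidase-conjugated secondary (1:100, 2 hours, room temperature), wash for 2 hours, and develop with fluorescein tyramide (1:50). Any co-stain should be adapted to the protease-free preparation.

These recommendations rest on image quality rather than measurement, and how much the long fixation and the SDS each contribute is unknown. A different synapsin antibody should first be tried on both digested and undigested larvae.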